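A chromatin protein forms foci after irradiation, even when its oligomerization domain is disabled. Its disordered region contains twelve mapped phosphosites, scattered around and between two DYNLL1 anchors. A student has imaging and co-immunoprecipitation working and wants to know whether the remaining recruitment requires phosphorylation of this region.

Most people would mutate everything except the anchors. But DYNLL1 holds roughly eight residues, so flanking alanines can weaken binding directly. Losses at two motifs accumulate, and without oligomerization, partial binding may not sustain foci. Lost foci would therefore be ambiguous.

It follows that the main mutant must spare each anchor, at least five upstream residues and a small downstream margin. Mutate spared sites separately, singly and together. Compare binding and foci against parent and anchor-disabled controls, all oligomerization-defective. Because these boundaries are inferred, check binding using unphosphorylated wild-type and mutant fragments.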